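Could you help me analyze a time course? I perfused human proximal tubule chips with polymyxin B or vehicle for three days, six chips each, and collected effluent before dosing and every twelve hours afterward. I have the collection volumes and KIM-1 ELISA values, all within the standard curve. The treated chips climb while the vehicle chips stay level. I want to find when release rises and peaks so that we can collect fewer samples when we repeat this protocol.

Plot each chip's KIM-1 release rate against time and choose your collections from those curves. The rate is concentration × effluent volume / collection time.

KIM-1 becomes misleading when a flat trace is used to clear a different compound on the strength of a polymyxin B control. Some compounds leave it unchanged at ten times a concentration that kills cells, so that claim requires viability counts in the chips and confirmed exposure. Your test compound is polymyxin B itself, which is known to raise KIM-1 and is doing so here. The ordinary analysis answers your question.

Express each rate relative to that chip's predose value. Compare treatment with vehicle using a repeated-measures model, with chips as the replicates. Identify the first interval with a sustained increase and the interval with the highest release, remembering that your resolution is twelve hours. If release is still climbing at the end, report that the peak was not established.

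For the repeat, keep the predose sample and the collections around onset and peak, with matching vehicle samples.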